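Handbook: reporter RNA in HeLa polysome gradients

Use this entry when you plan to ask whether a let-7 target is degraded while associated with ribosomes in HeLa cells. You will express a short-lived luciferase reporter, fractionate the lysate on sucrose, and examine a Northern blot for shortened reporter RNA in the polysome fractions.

1. Give actinomycin D (5 µg/mL) for about one reporter half-life. In Drosophila S2 cells, this makes an unstable microRNA reporter's fragments prominent, whereas emetine alone leaves them faint. The benefit needs checking in HeLa.
2. Add emetine (100 µg/mL) for ten minutes to hold ribosomes. How much fragment signal forms meanwhile is unsettled.
3. Compare the polysome profile with an untreated one, since HeLa may respond differently.
4. Probe both ends of the coding region separately to recognize 5′ loss.
5. Include a mutant-site reporter to test let-7 dependence.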